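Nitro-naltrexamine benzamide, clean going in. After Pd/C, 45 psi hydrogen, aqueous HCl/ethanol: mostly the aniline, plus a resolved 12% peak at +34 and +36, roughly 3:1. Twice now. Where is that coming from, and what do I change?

That is almost certainly ring-chlorinated product, with the chlorine coming from your HCl despite the reducing conditions. The +34 shift and 3:1 pattern fit replacement of hydrogen by chlorine. A likely site is C-1 or C-2 of the electron-rich phenol ring, though position and mechanism are uncertain. Alternatively, the intermediate arylhydroxylamine can lose water and capture chloride ortho or para to nitrogen in a Bamberger-type reaction. NMR of the isolated impurity distinguishes them, since phenol-ring chlorination leaves a one-proton singlet in place of the two protons near 6.6 to 6.7 ppm.

Replace the HCl with acetic acid. Run the free base in methanol or ethanol with 10% Pd/C at about 10 to 20% by weight, adding a few equivalents of acetic acid as solubility requires. If your starting material is a hydrochloride, free-base it first. Use fresh catalyst and vigorous agitation so that the hydroxylamine doesn't accumulate.

Try 20 to 50 mg at your present pressure, and stop once LC-MS shows that both the nitro compound and the hydroxylamine, 16 above the product, are gone. Filter under nitrogen, keeping the catalyst wet, and only then add about two equivalents of HCl if you want the dihydrochloride.

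Should that stall, try wet Raney nickel in ethanol at room temperature, adding about eight equivalents of hydrazine dropwise and venting the gas. Ammonium formate with Pd/C in methanol is another good alternative, with iron in acetic acid and ethanol as the fallback.

Rescue the two existing batches by preparative HPLC, since the peak is resolved. You could also test a portion under the ammonium formate conditions, which often remove aryl chlorides and would convert the impurity into your product.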